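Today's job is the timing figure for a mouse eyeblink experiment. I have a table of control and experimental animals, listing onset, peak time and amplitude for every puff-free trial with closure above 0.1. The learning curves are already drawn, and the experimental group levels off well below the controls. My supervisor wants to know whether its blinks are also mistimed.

That lower plateau matters. With fewer learned blinks, more of this group's detections will be small random lid movements, which can skew both raw onset and raw peak times. I'll plot amplitude against latency, looking for small events scattered throughout the window and checking that group sizes of blink overlap. My main model for each measure will be `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, with trial amplitude left uncentered. I'll also show the unadjusted fit, since adjustment can mask real effects. A gap among equally large blinks would support mistiming.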